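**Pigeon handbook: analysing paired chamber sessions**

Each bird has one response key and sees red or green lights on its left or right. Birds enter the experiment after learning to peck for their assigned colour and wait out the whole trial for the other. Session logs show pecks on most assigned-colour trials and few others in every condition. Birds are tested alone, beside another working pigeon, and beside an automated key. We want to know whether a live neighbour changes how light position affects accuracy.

1. **Fit the usual binomial mixed model to trial accuracy.** Include compatibility, condition and their interaction, with random effects for bird. The interaction tests whether a neighbour changes the influence of light position.
2. **Use the solo sessions as they stand.** This baseline fails when animals, typically trained only on two-choice trials, respond to everything and so score 50% at both compatibility levels in a balanced design. Our birds wait out the other colour during testing. Their solo effect is therefore free to differ from zero, and extra training is unnecessary.
3. **Report absolute accuracy and each condition's effect with its interval.** Results in this field are mixed across laboratories, so check how large a solo effect your own data allow before calling it absent.
4. **Contrast the live neighbour with the automated key.** Either can act as a spatial reference. A larger effect beside the pigeon supports a social contribution, whereas similar increases beside both favour spatial referencing. An effect in birds working alone shows that it can arise without a partner.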